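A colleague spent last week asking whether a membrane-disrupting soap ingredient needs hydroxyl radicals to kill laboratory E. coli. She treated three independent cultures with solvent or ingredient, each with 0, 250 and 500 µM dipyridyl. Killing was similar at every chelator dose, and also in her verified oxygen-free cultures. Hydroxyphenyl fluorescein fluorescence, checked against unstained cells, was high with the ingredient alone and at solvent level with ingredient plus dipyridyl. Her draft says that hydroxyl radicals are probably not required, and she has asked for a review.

The fluorescence returned to baseline in the cells that received both the ingredient and dipyridyl. That detail makes her survival counts interpretable, and her conclusion can stand.

Trouble arises when a chelator is merely assumed to have suppressed radicals. Alongside a membrane-active compound, an otherwise harmless dose of dipyridyl can push up the radical signal, DNA breakage and death. How often this happens is unknown, and with some compounds it protects instead, so each pairing has to be checked by measuring the signal during co-treatment. Had her signal stayed high or climbed, the lack of rescue would have settled nothing.

Here the signal disappeared and the bacteria died just as readily, with no sign of added harm. The oxygen-free cultures agree, which is useful because the probe is not perfectly specific.

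She should go ahead with the usual reading, and no further control is needed for this claim. Suitable wording is: "Dipyridyl suppressed the radical signal without reducing killing, and killing persisted anaerobically. Hydroxyl radicals are probably not required under these conditions."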